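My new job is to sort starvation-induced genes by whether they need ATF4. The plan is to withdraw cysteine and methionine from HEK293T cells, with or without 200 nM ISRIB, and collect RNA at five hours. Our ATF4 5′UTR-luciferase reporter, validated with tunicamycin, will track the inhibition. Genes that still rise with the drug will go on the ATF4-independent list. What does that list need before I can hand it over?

My list assumes that induced ATF4 is gone. Under this starvation, ISRIB abolishes the reporter's weak induction but only partly lowers endogenous ATF4 protein. Our tunicamycin validation doesn't help, because under ER stress it blocks both. I could end up calling a gene independent while leftover ATF4 drives it.

I'll blot ATF4 in sister cultures at the RNA harvest, comparing fed, starved and tunicamycin-treated cells, each with and without ISRIB. A blocked tunicamycin response confirms active drug. If the starved, ISRIB-treated band exceeds the fed level, I'll call those genes ISRIB-resistant and test their ATF4 dependence separately.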